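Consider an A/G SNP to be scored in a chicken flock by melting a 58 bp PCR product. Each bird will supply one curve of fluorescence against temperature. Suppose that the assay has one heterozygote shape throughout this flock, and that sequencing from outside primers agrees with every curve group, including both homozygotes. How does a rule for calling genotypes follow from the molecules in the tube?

Each homozygote yields one duplex, with GG melting slightly above AA. A heterozygote's strands reanneal into both of these plus two less stable heteroduplexes, adding early melting. Three genotypes therefore give three curves.

A second heterozygous site beneath a primer, even at its 5' end, can break this rule by distorting the heterozygote curve, as is known in pummelo. Here, however, there is a single heterozygote shape and sequencing supports every group, so the rule holds. Normalise the curves and give each bird the genotype of the control it matches.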